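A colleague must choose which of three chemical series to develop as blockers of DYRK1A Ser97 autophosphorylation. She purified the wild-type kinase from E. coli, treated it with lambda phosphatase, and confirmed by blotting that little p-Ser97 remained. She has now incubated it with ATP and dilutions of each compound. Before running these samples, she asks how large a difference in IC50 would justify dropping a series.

Repeat the titrations with DYRK1A Y319E or Y319D, expressed in E. coli at about 6 °C, before dropping any series. Ser97 is phosphorylated once, during folding, so stripped mature kinase regains essentially none and cannot give an IC50. Cold holds the reaction back, while the mutation mimics the activation-loop tyrosine phosphorylation that apparently must precede it. Both are needed, since cold-expressed wild type gains no signal. Leave Tyr321 intact, because acidic replacements there cause aggregation. Purify cold, omit phosphatase, and confirm that ATP raises p-Ser97 at 37 °C before comparing compounds.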